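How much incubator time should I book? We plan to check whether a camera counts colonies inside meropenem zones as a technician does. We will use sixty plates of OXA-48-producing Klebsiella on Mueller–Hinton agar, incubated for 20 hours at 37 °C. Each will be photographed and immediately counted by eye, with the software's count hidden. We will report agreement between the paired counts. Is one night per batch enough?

Best answer: Most people would ask whether the software could sway the technician, but hiding its count deals with that.

More interesting is that you inspect stressed cells just once, on a routine schedule. Whenever such a snapshot is used to say what can eventually happen, slow responders get written off. OXA-48-like producers can have empty zones at 20 hours and colonies by 40, which is why a heteroresistance screen needs the later reading, with controls for drug decay, before calling anything negative.

Your isolates may well do that too. But you are comparing two observers of the same plate at the same moment. A colony that becomes visible tomorrow is missing from both counts and cannot change their agreement today. Book one night per batch, take each pair of counts at 20 hours, and report the differences between camera and technician, stating the incubation time.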